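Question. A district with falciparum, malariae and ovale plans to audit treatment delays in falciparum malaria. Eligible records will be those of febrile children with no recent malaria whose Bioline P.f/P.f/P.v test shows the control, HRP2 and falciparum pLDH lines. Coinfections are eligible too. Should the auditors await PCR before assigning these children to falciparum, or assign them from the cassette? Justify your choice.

Model answer. Species is being inferred from a marker while related organisms are present. That causes overcounting when the relatives share the marker and nothing independent supports the call.

On this cassette, the falciparum pLDH line alone appears to be the usual result of malariae and ovale infections. Reports differ between laboratories, so anyone counting that pattern should check it by PCR, and meanwhile code it as malaria of unresolved species, without presuming falciparum.

Every eligible child, however, also has an HRP2 line. This detects a separate protein, which neither malariae nor ovale makes, and antigen lingering from an earlier episode is unlikely given the history. A second species could be present as well, but would not change eligibility. The auditors should assign these children to falciparum directly from the cassette.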